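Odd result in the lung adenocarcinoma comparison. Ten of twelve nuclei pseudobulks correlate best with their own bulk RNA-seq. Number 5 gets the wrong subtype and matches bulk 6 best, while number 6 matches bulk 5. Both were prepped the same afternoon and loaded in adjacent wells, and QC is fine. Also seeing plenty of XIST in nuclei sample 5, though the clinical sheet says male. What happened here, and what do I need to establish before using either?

Samples 5 and 6 were almost certainly swapped, most likely during nuclei prep or loading. A reciprocal match between adjacent wells is the classic pattern, and QC would look fine because both libraries are good. Check patient 6's sex first. If she is female, and nuclei 6 lacks XIST but expresses RPS4Y1, DDX3Y and KDM5D, the case is very strong. Look in immune and stromal nuclei, since tumor cells can lose Y or XIST. If both patients are male, a simple swap won't explain it, so look for a clinical sheet error or a third sample.

Check the same genes in both bulks. If they agree with the clinical sheet, the error is on the nuclei side. Then compare tube labels, the loading record and the index assignments, because a transposed sample sheet gives the same result and only needs demultiplexing again.

Before using either, establish identity by genotype. Run cellsnp-lite on the nuclei and bulk BAMs at common SNPs and compare concordance at well-covered sites, or use NGSCheckMate or Picard CrosscheckFingerprints. Include all twelve, so the ten good pairs show what a true match looks like. Nuclei 5 should clearly match bulk 6, and vice versa. Germline DNA or a clinical exome is the best independent anchor, if available.

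You also need to show that each library holds one person, since adjacent wells allow carryover. Look for separate XIST-positive and Y-positive populations of the same cell type, and run Vireo or souporcell to check for a second genotype.

If it is a clean swap, relabel both, keep the raw files untouched, document the evidence, and rerun anything that used patient metadata. Sample 5's subtype should then agree with its true bulk. If there is mixing, keep only confidently assigned singlets. If identity stays unresolved, STR type the leftover tissue and repeat the prep, or leave both out of patient-level analyses.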